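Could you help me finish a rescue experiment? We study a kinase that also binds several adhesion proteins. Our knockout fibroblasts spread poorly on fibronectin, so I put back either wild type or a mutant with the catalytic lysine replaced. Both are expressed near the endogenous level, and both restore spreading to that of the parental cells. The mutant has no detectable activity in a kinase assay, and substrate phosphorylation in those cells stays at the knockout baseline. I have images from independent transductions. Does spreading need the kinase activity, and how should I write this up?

Your comparison supports the straightforward reading, which is that kinase activity is dispensable for spreading under these conditions.

A single catalytic-dead mutant causes trouble when it fails to rescue. The substitution may have changed conformation or partner binding as well as catalysis, so you would then need variants inactivated by other routes. Your mutant rescues. Whatever else the substitution does, the protein retains what spreading needs, and you can finish with the constructs you have.

1. Measure cell area at the same time after plating in parental, knockout, wild-type and mutant cells. Use empty vector in the knockout control, and keep the person scoring the images unaware of the labels.
2. Average the cells within each independent transduction, and use those averages as your replicates.
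3. Calculate fractional rescue as (construct area − knockout area) / (parental area − knockout area). A value near one means full rescue.
4. Report the difference between mutant and wild type with its confidence interval. A nonsignificant test alone does not show that they perform alike.
5. Put expression, activity and rescue side by side in one table. Include the kinase assay and the cellular phosphorylation measurement, since the argument depends on the mutant being inactive in the cells that spread.
6. State the detection limits of those assays, because bulk measurements can miss weak or selective activity. Also show that the knockout has no endogenous protein that could supply the activity.

You can then write, "A mutant with no detectable kinase activity restored spreading in knockout fibroblasts, indicating that catalysis is dispensable for spreading on fibronectin." Keep the claim to that phenotype. The experiment does not identify which binding partner matters, and other functions of the protein may still need phosphorylation.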